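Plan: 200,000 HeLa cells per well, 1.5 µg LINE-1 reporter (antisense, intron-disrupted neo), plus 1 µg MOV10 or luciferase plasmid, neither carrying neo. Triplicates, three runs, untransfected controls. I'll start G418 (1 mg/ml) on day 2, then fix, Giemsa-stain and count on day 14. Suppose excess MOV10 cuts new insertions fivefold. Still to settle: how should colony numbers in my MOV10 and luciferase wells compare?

We can start with what this assay needs from its cells. They must transfect well, splice the reporter RNA, support reverse transcription and integration, die in G418 unless they gain neo, and stay attached as separate colonies. The assay was developed in HeLa, so we have the right material. Neither partner plasmid carries neo, and the reporter's intron prevents resistance from the unprocessed plasmid, so a colony should represent a new insertion.

Could MOV10 lower the count another way, by suppressing neo expression or harming cells under selection? To mimic a fivefold effect, it would have to eliminate about 80% of otherwise resistant colonies. However, MOV10 is supplied transiently and dilutes away over several divisions, while integrated neo is expressed from its own promoter and only needs to exceed a survival threshold. Some early growth cost is possible, but it would more readily make colonies smaller than abolish them. The luciferase plasmid also matches the DNA load. A parallel transfection with an intact neo plasmid would measure any such effect, though we have little reason to expect a large one.

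Could counting compress the difference? That would require many cells with multiple insertions, or extensive merging of colonies. Insertions normally occur in a small minority of plated cells, and crowding would be obvious on staining, so separate colonies should track events reasonably well.

We should expect the MOV10 wells to have about one fifth as many colonies as the luciferase wells, for example 40 against 200, with essentially none in the untransfected wells.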